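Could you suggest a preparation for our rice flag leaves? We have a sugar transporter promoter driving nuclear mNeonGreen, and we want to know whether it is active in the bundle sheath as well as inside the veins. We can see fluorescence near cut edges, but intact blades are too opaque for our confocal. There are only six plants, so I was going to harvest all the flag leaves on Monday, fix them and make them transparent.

Image these leaves alive, and cancel Monday's bulk harvest. In rice blades, mNeonGreen does not come through fixation and ClearSee adequately, even with scraping or a night in fixative. Weakly expressing bundle sheath cells could therefore appear negative.

Take about 4 cm of blade, keep it wet and draw a sharp razor over the adaxial side two or three times. Transfer it to phosphate-buffered saline and mount that side towards the objective. Confirm that the bundle sheath is intact, and prepare wild type likewise, since deep autofluorescence will remain.

If you must clear, change the reporter and match the fixation to it. Allow 1.5 hours for tdTomato, mKOκ or mTurquoise2. With mClover3, you must both scrape first and fix for three hours, or you risk losing that signal too. Use fresh 4% formaldehyde and 0.1% Silwet L-77 under room-temperature vacuum, with five opening release cycles and another every 15 minutes.

The evidence is thin, so check any replacement by viewing one positive leaf's live, fixed and cleared pieces at the same depth and settings.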